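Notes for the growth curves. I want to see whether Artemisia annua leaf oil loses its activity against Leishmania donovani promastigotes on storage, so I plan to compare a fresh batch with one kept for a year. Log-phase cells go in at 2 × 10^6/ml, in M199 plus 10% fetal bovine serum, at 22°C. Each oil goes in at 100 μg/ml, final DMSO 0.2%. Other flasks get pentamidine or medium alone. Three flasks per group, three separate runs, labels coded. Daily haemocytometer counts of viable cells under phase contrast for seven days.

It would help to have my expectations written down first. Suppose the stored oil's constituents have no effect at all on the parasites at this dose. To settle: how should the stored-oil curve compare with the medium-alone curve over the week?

Let's follow the cells from the inoculum to the number we write down. We start every flask at 2 × 10^6/ml from a log-phase culture, so there should be little lag. From there a promastigote can divide, stop dividing or die. We have assumed that the stored oil's constituents, including anything formed during the year, affect none of these fates. Whether they evaporate, bind serum albumin or stick to the flask therefore makes no difference to growth.

The oil flasks do receive something the medium-alone flasks lack, which is DMSO. Could that slow the cells and make an inactive oil look active? We have 0.2%, about 28 mM, given once, and it cannot build up. Promastigotes generally tolerate this well, with inhibition becoming a concern at roughly 1% and above. To leave us with half as many cells after three doublings, it would have to cut the growth rate by a third, which is implausible at this dose. A DMSO-only flask would document that, but its absence doesn't alter our prediction.

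Next we take a sample and load the chamber. Cells can be left behind as sediment or hidden in rosettes, particularly late in the week, but that happens in both groups and consistent mixing limits it. Could undissolved oil add false counts? We have only about 0.01% oil in serum-containing medium, and round, refractile droplets look quite unlike motile, flagellated cells under phase contrast. Nothing at this step should favour either group.

So we write down that the stored-oil curve should overlap the medium-alone curve all week, within counting scatter. Both should rise at the same rate, level off at roughly days four to six at a few times 10^7/ml, and share any late decline. Pentamidine at an effective dose should fall well below both. If the fresh oil also suppresses growth, that overlap would indicate loss of activity on storage at 100 μg/ml.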